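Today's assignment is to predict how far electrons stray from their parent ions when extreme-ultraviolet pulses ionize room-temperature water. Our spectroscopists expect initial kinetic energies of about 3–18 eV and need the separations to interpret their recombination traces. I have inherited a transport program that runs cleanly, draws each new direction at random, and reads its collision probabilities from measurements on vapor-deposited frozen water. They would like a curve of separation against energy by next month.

Tables like mine come from firing electrons at amorphous ice and interpreting the backscattering with a one-dimensional transport model. The resulting elastic values are meant for isotropic deflection, so the program uses them correctly. They still turn electrons too weakly for liquid water, and nobody knows whether the phase or the analysis is responsible. The overshoot is worst below 20 eV, which covers our whole window, and no constant factor cures it everywhere.

I will retain the vibrational losses and rebuild elastic scattering. The essential input is a matched set of mean free paths and differential cross sections from liquid-microjet photoelectron data and ab initio theory. With n = 33.4 nm⁻³, each path gives σ_el = 1/(nλ_el). Polar angles come from inverting the normalized running integral of (dσ/dΩ)sin θ, and azimuths are uniform. To test the sampler, I will see whether σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer value, about a tenth to a third of σ_el.

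Where the data run out, the elastic curve should continue upward as energy drops, and the vibrational curves should turn over near 1 eV. Both assumptions need sensitivity runs, and the classical picture itself becomes doubtful under 0.1–0.2 eV.

Experience elsewhere is mixed, and a wrong model can pass a single test, so I must look beyond our window. I will check photoinjection distances under 2.5 eV and, loosely, continuous-slowing-down ranges beyond a few hundred eV. Between them, 8–14 eV electrons should give roughly the 7–8 nm root-mean-square separation inferred from radiolysis, which is √3 times the Gaussian spur width. I will repeat that with a full secondary spectrum.

Any remaining excess at 5–15 eV sends me first to transient anions. I would terminate tracks locally through short-range autodetachment and dissociative attachment, the latter at about one seventh of its gas-phase strength. Since that is only a fitted starting point, I will plot curves with capture on and off.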